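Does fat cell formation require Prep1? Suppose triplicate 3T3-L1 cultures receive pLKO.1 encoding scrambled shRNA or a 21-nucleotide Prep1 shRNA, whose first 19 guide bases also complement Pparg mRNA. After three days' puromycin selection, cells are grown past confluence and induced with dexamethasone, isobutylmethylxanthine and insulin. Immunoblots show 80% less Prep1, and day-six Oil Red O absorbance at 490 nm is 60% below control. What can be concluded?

Let's follow the red signal from its source. The hairpin is processed into a guide, which loads into Argonaute and cuts complementary RNA. Some finds Prep1 mRNA, as the 80% loss of protein shows. But where else can it go? Its first 19 bases also pair with Pparg mRNA, covering the seed and the cleavage site opposite bases 10 and 11. Mismatches at bases 20 and 21 offer essentially no protection. We therefore have something far stronger than the usual worry about partial matches: we should expect this construct to silence Pparg too.

Next we add the induction cocktail, which works by raising C/EBPβ and C/EBPδ and then PPARγ. The integrated hairpin is still expressed, so it can destroy Pparg transcripts as they appear. PPARγ drives the genes for fatty acid uptake and triglyceride storage, and reinforces its own expression through C/EBPα. Even a partial knockdown could plausibly explain the whole 60% drop. The scrambled control lacks this match, and the Prep1 blot cannot reveal it.

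Finally, triglyceride takes up Oil Red O, and we read the retained dye. Lipid could be lost if cells detach during washing, or be lower because fewer cells survived. That would take a large, visible cell loss, and both groups were selected and grown past confluence, so it is a much weaker explanation.

We can conclude that this construct lowers Prep1 and lipid accumulation, but not that fat cell formation requires Prep1. Direct Pparg silencing is the likeliest cause, and it could even mask an opposite effect of Prep1 loss. Measuring PPARγ would not settle this, since it falls whenever differentiation fails. We should repeat with two independent shRNAs lacking Pparg matches, or a CRISPR knockout, and rescue with shRNA-resistant Prep1. With the present hairpin, we expect restoring Prep1 to leave the defect largely intact.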